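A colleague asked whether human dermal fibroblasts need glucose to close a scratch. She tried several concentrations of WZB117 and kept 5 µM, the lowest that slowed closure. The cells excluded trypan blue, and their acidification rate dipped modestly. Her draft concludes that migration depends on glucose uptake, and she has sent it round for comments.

The conclusion is premature, because living cells can still have impaired respiration. WZB117 depresses oxygen use in activated human CD4+ T cells at just 1 µM, about a hundredth of the dose that stops glycolysis. Findings differ between laboratories, so she needs to test her fibroblasts.

She should take baseline flux readings with glutamine but no glucose, then expose separate wells to vehicle or 1, 5, 12.5, 25, 50 and 100 µM drug. The crucial reading comes 25 minutes later. If oxygen consumption relative to baseline is lower than in vehicle wells, blocked import cannot be responsible, since there is no glucose to import.

Next she should add 1 g/L glucose, followed by 4.5 g/L 2-deoxyglucose to verify that the acidification is glycolytic. Inhibition is one minus the ratio of the treated to the vehicle acidification rise.

I would accept only a dose that strongly suppresses glycolysis and spares respiration and viability. She may well find none, in which case she should describe the drug as inhibiting both pathways and repeat the scratch with galactose replacing glucose.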